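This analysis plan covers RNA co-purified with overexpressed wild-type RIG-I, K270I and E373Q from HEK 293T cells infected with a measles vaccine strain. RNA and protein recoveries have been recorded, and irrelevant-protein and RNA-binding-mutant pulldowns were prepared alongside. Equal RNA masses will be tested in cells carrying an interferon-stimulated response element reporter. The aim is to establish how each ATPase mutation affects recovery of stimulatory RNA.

We expect K270I RNA to resemble wild type and E373Q RNA to be essentially inactive. Scaling by yield would understate this gap, because host RNA apparently replaces viral RNA on a sensor that cannot release it through hydrolysis.

Relative activity per mass will be interpolated from a background-subtracted wild-type dilution curve and multiplied by relative RNA yield per protein. Products far below one will indicate loss beyond dilution. Readings indistinguishable from control pulldowns will be reported as upper bounds. Since replacement remains an inference, viral RNA will be quantified in inputs and pulldowns.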